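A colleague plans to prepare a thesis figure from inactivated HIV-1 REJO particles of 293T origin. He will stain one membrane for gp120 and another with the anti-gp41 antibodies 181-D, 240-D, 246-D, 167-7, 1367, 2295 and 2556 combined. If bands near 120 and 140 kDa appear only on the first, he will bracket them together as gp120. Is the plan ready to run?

Add a parallel blot probed with 2F5 at 2 µg/ml. In REJO from 293T cells, this antibody to the gp41 membrane-proximal external region weakly stains the 140 kDa band, although his seven antibodies stain neither member of the doublet. Their strong reaction with free gp41 demonstrates only that some Env is cleaved, so it cannot justify his bracket. How much of the upper band is precursor remains unsettled. He should label the bands separately and describe the upper one as probably containing uncleaved gp160.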